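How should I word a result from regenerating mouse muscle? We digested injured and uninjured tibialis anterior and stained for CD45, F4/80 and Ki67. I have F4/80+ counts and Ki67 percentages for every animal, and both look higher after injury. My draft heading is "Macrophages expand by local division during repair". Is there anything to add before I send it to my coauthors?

**Best answer:** Change it to "Cycling increases among F4/80+ myeloid cells", and relabel the counts too. Monocyte-derived dendritic cells also express F4/80, so one population could be accumulating while another divides. Single-cell transcripts suggest this happens in cold-exposed brown fat, although muscle needs its own test and its macrophages may well proliferate.

Next time, exclude eosinophils and monocytes, take CD64+MerTK+ cells as macrophages, and find CD11c+MHCII+ dendritic cells among the rest. Give a two-hour EdU pulse and score each separately. Claim macrophage division only if labelling rises in the macrophages themselves.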